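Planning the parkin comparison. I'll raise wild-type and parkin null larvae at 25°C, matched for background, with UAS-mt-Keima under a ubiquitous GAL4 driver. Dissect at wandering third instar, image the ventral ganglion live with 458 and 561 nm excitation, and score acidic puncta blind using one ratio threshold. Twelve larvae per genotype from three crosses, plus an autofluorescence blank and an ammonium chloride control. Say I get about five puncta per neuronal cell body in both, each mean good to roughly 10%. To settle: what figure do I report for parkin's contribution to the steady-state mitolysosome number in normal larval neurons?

My first question is whether these neurons are still normal while making so much mt-Keima. To hide a real parkin contribution, the reporter would have to suppress that pathway or drive enough parkin-independent turnover to swamp it. This soluble matrix protein is generally well tolerated, both genotypes carry it, and mitochondrial stress would more likely engage parkin and widen the gap. With larvae developing to wandering stage, I have little reason to suspect a distortion that large.

Could maternal parkin be rescuing the nulls? It would need to remain effective through roughly five days of turnover and extensive growth, or leave puncta that last as long. That seems unlikely to preserve a fully wild-type count.

I also have to remember that puncta reflect both formation and clearance, so equal counts needn't mean equal flux. My question is about steady-state number, though, and that is what I'm measuring.

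The difference is five minus five, and treating each 10% as a standard error gives a combined error of about 0.7 puncta, or 14%. I'd report no detectable parkin contribution: about 0%, with a rough 95% interval of ±30%, or ±1.4 puncta per cell body. Basal mitolysosome number in these neurons is largely independent of parkin, although a modest contribution could go unseen.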